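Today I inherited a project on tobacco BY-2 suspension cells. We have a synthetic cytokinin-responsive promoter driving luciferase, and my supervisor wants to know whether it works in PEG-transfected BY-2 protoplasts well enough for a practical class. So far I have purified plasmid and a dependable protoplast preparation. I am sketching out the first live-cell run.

Ordinarily I would let protoplasts recover until the next morning for a stronger glow. The trouble is that this glow develops without cytokinin. In Arabidopsis suspension protoplasts it can bury most of the reporter's induction, probably under accumulated enzyme, while endogenous targets remain responsive. I could end up rejecting a perfectly good construct, and rescaling to baseline would not save it.

My default will be substrate at six hours after the last wash and hormone at seven. That means resting at 25°C, adding D-luciferin to 200 µM, taking readings five minutes apart for an hour, and then giving 1 µM trans-zeatin or vehicle to at least four wells apiece. I will follow them into the evening and calculate the ratio and difference of the areas after dosing.

I cannot assume that timing from one Arabidopsis culture transfers to tobacco. I will therefore set aside portions of the same transfection for four-hour, eight-hour and overnight rests. The class gets whichever schedule separates hormone from vehicle most clearly against well-to-well variation, even if it is dimmer.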